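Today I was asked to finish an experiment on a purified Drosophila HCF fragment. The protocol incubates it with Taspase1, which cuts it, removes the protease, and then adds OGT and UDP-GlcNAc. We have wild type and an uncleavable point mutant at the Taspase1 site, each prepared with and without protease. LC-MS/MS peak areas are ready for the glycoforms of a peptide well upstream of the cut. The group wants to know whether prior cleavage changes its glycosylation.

The usual approach is to compare wild type with a cleavage-site mutant, and its weakness is that the mutant can hold on to the enzyme. That matters when one enzyme both cuts and modifies, as OGT does with human HCF-1. There, replacing the cleavage-site glutamate lowers nearby glycosylation, probably by trapping OGT, and I would need a docking mutant backed by a site deletion.

Here, however, Taspase1 does the cutting, and it is gone before OGT arrives. The mutated site belongs to the protease, so I have not created an uncleavable docking site for the glycosylating enzyme. The point mutant is a suitable control, and I'll use it.

I'll confirm that only protease-treated wild type was cut. For each sample, I'll divide each glycoform's area by the total for that peptide, including its unmodified form. The two samples without protease should agree, which checks that the substitution itself is neutral. If treated wild type then differs from the three uncut samples beyond replicate variation, I'll conclude that cleavage affects glycosylation in this assay. If all four agree, I'll report no detectable effect.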